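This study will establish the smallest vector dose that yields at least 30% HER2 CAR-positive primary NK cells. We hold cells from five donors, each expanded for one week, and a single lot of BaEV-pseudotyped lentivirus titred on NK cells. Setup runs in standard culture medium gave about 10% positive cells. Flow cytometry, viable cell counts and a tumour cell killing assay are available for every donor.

Medium viscosity will be the primary factor, because dose escalation at the ordinary 0.8 centipoise (cP) gives poor returns and would overstate the vector required. We anticipate a gain approaching fivefold near 3 cP and less at much higher viscosities.

Each donor's cells will be divided among unthickened medium and methylcellulose mixtures of 2, 3 and 5 cP. These values will be calibrated at 37°C and will refer to the complete mixture after all additions. Wells will hold 100,000 cells in 200 µL with 100 U/mL IL-2 and will be washed after 24 hours. Commercial enhancers will be excluded as redundant. Every condition will receive a descending twofold vector series, so that saturation cannot conceal a difference.

Outcomes will be recorded on day nine to avoid counting pseudotransduction. At each dose, we will calculate within-donor ratios of thickened to unthickened results for percentage positive and absolute viable positive cells. We will select the lowest dose reaching 30% with viability and killing preserved. Prior evidence is small in scale and entirely in vitro, so an absent gain will prompt checks of final viscosity and receptor expression.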